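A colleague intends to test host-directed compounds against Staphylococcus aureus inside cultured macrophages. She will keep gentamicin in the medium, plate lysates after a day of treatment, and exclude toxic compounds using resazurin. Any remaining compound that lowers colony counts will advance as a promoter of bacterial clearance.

Lower counts could also reflect escape into gentamicin. Some adherent-invasive E. coli escape THP-1 macrophages alive despite normal metabolic readings, which makes this worth checking for S. aureus.

She should wash treated and vehicle wells, omit antibiotic for two hours, then plate medium and lysate and compare the proportion outside. Timed colony counts from macrophage-free medium will reveal multiplication that optical density would miss. If there is any, she should shorten the incubation. Advance compounds that lower lysate counts with intact monolayers and no increase in release.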